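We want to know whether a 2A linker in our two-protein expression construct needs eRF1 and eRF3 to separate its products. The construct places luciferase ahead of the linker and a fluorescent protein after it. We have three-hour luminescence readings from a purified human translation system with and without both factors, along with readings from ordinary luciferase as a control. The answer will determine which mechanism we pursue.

A verdict on the linker requires proof that ordinary termination fails in your omission mixture. Consider what that failure produces.

A ribosome at a stop codon can accept a release factor or, rarely, a mismatched aminoacyl-tRNA. Remove the first option and wait hours, and the second apparently takes over. Total light is the sum of each product's amount multiplied by its specific activity. If extended luciferase works, that sum barely changes, even for your ordinary control. Mass does change:

Added mass ≈ 0.11 kDa × extra codons translated.

The procedure follows from this relation.

1. Give both constructs N-terminal tags. Calculate extensions to the next in-frame stop and the transcript end, and select a gel accordingly.

2. Assay and blot each reaction, including an elongation factor dropout as the reference for no synthesis.

3. Expect similar activities and graph them linearly. To resolve a difference d with pilot standard deviation s, allow about 16 × (s/d)² independent reactions per condition, giving 80% power at 5% significance.

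4. Survey complete lanes for heavier species, since signal may be scattered. Increase weak reactions and clear away any tagged elongation factor that disturbs migration.

5. Add RNase A to a portion. Persistent shifts point to extension, and lost shifts to peptidyl-tRNA, whose detection calls for a neutral-pH gel and a known stalling control.

6. Immunoblot reaction-sized amounts of all cell-derived components for both factors, with standards down to roughly a fiftieth of the usual dose.

7. Verify the shift with a different protein, then examine the linker.

Continued separation at the linker supports independence only if an ordinary stop yields shifted products in that same mixture. Without this control, leave the mechanism undecided.

The readthrough explanation is inferred from one system whose 6 mM magnesium may promote errors, and results from other groups vary. Use your ordinary-stop lanes to test whether it holds for you.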